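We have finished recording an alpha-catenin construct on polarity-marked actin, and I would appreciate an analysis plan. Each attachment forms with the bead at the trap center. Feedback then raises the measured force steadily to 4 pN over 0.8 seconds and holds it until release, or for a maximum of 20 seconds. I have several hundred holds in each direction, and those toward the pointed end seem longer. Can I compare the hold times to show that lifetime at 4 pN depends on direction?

Yes, ordinary survival analysis suits these data. The case to worry about is a trap that jumps to its plateau, loading the bond at thousands of pN/s or more. An apparent directional preference can then depend on the jump, and it needs checking with gradual loading. Your bonds start unloaded and reach 4 pN in 0.8 seconds, which is 5 pN/s. That is already as gentle as the check would be, so proceed with what you have.

Start each clock when the force reaches 4 pN. Treat attachments still present at 20 seconds as right-censored, and list separately those that broke before the hold began. Plot a Kaplan–Meier curve for each direction. If both look exponential, calculate each off-rate as releases divided by total hold time, including censored holds. Otherwise, compare median lifetimes or survival at a fixed time. Resample whole beads to obtain a confidence interval for the difference.

If that interval excludes zero, report a direction-dependent lifetime at 4 pN, and give the loading rate in your methods.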